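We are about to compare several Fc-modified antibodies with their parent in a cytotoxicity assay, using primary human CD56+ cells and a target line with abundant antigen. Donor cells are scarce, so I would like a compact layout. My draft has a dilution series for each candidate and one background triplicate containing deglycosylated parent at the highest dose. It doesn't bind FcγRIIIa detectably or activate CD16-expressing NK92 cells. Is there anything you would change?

Make effectors plus targets without antibody your background, and run the deglycosylated parent as another weakened candidate. Primary cells are so much more sensitive than NK92 cells that it may kill substantially, with a curve around 200-fold to the right and roughly 40% of parental lysis at 1 µg/ml. Your draft would then shrink every plateau and turn low doses negative.

The size varies with antibody and target, so pilot both parent forms in each donor, in tenfold steps from 0.0001 to 1,000 ng/ml. Accept the control as inactive only at doses indistinguishable from the antibody-free wells.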